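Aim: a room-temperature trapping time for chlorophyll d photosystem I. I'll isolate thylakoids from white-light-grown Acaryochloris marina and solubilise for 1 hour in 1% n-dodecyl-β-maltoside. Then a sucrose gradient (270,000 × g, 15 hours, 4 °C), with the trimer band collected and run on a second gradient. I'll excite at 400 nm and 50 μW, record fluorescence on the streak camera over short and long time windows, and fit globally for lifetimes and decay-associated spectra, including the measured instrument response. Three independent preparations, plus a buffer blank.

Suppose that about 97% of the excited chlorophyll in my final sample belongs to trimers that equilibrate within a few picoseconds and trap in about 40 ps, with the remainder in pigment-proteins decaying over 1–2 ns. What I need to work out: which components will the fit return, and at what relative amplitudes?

Decay amplitudes roughly follow the share of chlorophyll excited. Could residual photosystem II be mistaken for trapping? The slow material holds only 3% and decays 25–50 times more slowly, so the two time windows will separate it cleanly, although it supplies roughly half the time-integrated fluorescence.

The fit should return three components. A few-picosecond equilibration term will have positive and negative lobes that largely cancel. An all-positive component of about 40 ps will carry roughly 97% of the net decay amplitude, and a 1–2 ns tail will carry roughly 3%. The trapping time to report is **about 40 ps**.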